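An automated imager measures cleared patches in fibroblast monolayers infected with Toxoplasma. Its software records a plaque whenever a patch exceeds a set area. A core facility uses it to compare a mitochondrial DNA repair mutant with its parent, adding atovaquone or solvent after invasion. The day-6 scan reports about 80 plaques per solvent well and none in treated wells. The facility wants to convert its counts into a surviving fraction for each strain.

Move the treated scan to about day 12, keeping atovaquone on throughout. The reason follows from how a count arises.

Suppose N parasites per well can form plaques in solvent, and a fraction s survives the drug. Let F(t) be the fraction of survivors whose patches exceed the threshold by day t. Then:

Treated count = N × s × F(t).

Solvent wells, scanned before their plaques merge, estimate N. Therefore:

Treated count / solvent count = s × F(t).

This ratio equals survival only when F approaches 1. A repair mutant growing slowly in drug can have F near zero on day 6 even when s is large. Waiting raises F. Washing the drug out changes s itself into a measure of recovery after a pulse.

Check spare wells for healthy vacuole clusters on days 5 and 7, then scan both treated strains together once these become plaques. Report both scan days. Day 12 is provisional, resting on one lineage, and a late rise cannot distinguish slow replication from regrowth as drug decays.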